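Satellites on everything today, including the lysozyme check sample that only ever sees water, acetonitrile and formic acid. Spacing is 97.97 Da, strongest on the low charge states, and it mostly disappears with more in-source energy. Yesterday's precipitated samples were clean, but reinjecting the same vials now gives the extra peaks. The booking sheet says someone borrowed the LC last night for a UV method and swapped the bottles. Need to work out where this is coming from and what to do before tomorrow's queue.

This is almost certainly phosphate left in the LC from last night's UV method. Phosphoric acid adds 97.977 Da and forms noncovalent adducts that favour low charge states and fall off with source energy. Sulfuric acid (97.967 Da) behaves the same way and needs the same cleanup. The lysozyme and reinjected vials clear your sample prep, so there is no need to remake anything.

Ask the borrower what they ran, on which channels, and whether they used your column. Meanwhile, infuse lysozyme by syringe in fresh solvent, bypassing the LC. A clean spectrum points to the LC or its solvents, while persistent satellites suggest the source needs cleaning too.

Disconnect the LC from the MS and remove the column. Make fresh mobile phases in clean bottles, and replace or thoroughly rinse the inlet filters, which carry buffer into new solvent. Purge every channel with LC-MS water, then flush to waste for 30 to 60 minutes, at about 1 mL/min on an analytical system. Switch the injector between positions to rinse the loop, and change the needle and seal washes. Use water first, because phosphate precipitates in high acetonitrile.

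If your column saw the contaminated solvent, as it probably did today, wash it to waste with at least 20 column volumes of 5% acetonitrile with 0.1% formic acid, then run a few blank gradients. Rinse the spray needle and wipe the shield or cone with water, then 50% methanol.

Reconnect and run lysozyme at your normal source settings, comparing it with yesterday's spectra. If satellites remain, try a spare column. If they persist with that, flush the LC overnight at low flow and check again before starting the queue. Negative mode helps you track the washout, with phosphate or sulfate showing near m/z 97.

If time runs out, extra source energy will get you through identity checks, but hold any phosphorylation or quantitative work, and rerun today's samples once the system is clean.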